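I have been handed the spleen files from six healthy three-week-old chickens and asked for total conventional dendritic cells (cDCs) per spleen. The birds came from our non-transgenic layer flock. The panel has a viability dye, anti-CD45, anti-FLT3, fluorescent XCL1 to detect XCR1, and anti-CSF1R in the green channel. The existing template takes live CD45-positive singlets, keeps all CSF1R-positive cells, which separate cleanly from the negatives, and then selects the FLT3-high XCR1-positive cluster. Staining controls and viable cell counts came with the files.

Can I keep that early gate on the green channel? It would be a problem in CSF1R-eGFP birds, where green reports the activity of a transgene. Roughly a fifth of their splenic cDCs can show little or no eGFP while carrying as much surface CSF1R as the others, so selecting green cells discards real cDCs.

These birds have no transgene, though. My green signal comes from an antibody bound to the receptor itself, which cDCs carry, and the gate includes the whole positive population. There is no reporter to disagree with the protein, so I will use the template as it stands.

Dead cells are already excluded, which matters because they bind XCL1 without having the receptor. I will set the XCR1 boundary from the fluorescence-minus-one control and put the FLT3 boundary at the lower edge of the bright cluster, as usual. For each bird, I will divide the cDC events by the live singlet events and multiply by the viable cells recovered from that spleen. I can report those numbers as total cDCs.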